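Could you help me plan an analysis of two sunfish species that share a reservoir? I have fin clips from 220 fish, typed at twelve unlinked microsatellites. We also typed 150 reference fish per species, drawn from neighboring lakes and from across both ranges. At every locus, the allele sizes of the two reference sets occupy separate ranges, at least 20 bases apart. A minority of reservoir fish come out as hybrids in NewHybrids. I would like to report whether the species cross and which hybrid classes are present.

Small panels produce spurious hybrids when the species share allele lengths, so that a pure fish can look mixed by chance. Your large reference sets, from near and far, share no lengths at any locus. The markers are demonstrably diagnostic, and you can proceed with the usual analysis.

1. Check the genotypes as you normally would. Inspect the traces, confirm that allele bins agree between plates, and repeat weak or incomplete samples.

2. Label every allele as species A or species B by its size range. For each fish, calculate the hybrid index as the number of B alleles divided by the number of alleles scored. Also calculate the fraction of loci carrying one allele from each species.

3. Run NewHybrids with the six standard classes, marking the reference fish as known parentals. Use several chains with different starting values, discard the burn-in, and check that they agree.

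4. Assign classes at a posterior cutoff chosen beforehand, such as 0.9. If a fish is clearly mixed but its probability is divided among classes, list it as a hybrid of uncertain class.

5. Plot the two quantities from step 2. Pure fish have an index of 0 or 1 and no mixed loci. F1s have an index of 0.5 and are mixed at every locus. F2s average 0.5, with about half their loci mixed. First backcrosses average 0.25 or 0.75, also with about half mixed.

6. Report the count in each class and the overall hybrid proportion with a binomial confidence interval. Include the reference allele ranges in the methods.

Twelve loci will not cleanly distinguish all later generations, and a distant backcross can pass as pure. Fish carrying alleles of both species at several of these loci are nevertheless good evidence of crossing, and you can report them as hybrids.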